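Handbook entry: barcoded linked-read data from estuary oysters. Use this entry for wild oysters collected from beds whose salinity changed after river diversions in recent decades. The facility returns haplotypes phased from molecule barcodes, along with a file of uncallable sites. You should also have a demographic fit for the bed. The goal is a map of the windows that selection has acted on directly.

A quick scan trained on fixed sweeps would mark many true targets as bystanders. Hard sweeps still underway mostly receive linked labels, and only occasionally soft ones, however well centered they are.

1. Train on neutral, hard, soft, partial hard and partial soft classes, plus four linked counterparts. This matters most, because it recovers the majority of partial hard sweeps while largely preserving the original classes' accuracy.
2. Generate about 2,000 replicates each with the bed's demography, uncallable sites and mispolarization rate, so training resembles the data.
3. End partial sweeps uniformly between 0.20 and 0.99, and start soft sweeps at up to 0.20, since real frequencies are unknown.
4. Center sweeps among 11 subwindows, shifting linked cases to a random flank, to teach position.
5. Combine diversity, frequency-spectrum and linkage statistics with iHS and SAFE, because iHS alone localizes poorly. Normalize across subwindows and fit a convolutional network.
6. Compare held-out errors with a five-class model, by type and position, because the benefit has been inconsistent across laboratories.
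7. Examine candidates for introgression and balancing selection, which can produce similar calls.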